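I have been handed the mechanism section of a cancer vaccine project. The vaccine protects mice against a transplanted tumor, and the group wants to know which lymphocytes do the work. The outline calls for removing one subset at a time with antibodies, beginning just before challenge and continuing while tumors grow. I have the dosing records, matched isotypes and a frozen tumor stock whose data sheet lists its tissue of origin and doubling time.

The antibodies will circulate while the tumor grows, yet nothing tells me whether it carries their targets. Tissue of origin is a poor guide. The myeloma MOPC315 reportedly expresses CD4, although the evidence is thin and I must test my own line. An antibody that suppresses the tumor could make protective lymphocytes look useless or harmful, even with isotype controls.

So staining comes first. I will test each depleting clone on the thawed stock and on tumor from untreated mice, excluding dead cells and host lymphocytes. I need Fc block, isotypes and splenocytes as positive controls.

For any target that shows up, I will delete it from the tumor, then verify normal growth, preserved vaccine protection and loss of the direct antibody effect. Deficient hosts are a fallback, though they also alter priming. Moving the injections earlier could still leave antibody present at challenge.

For absent targets, I will deplete both vaccinated and control mice. Each subset's contribution is the control-minus-vaccinated difference in mean log burden under isotype, less the same difference under depletion.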